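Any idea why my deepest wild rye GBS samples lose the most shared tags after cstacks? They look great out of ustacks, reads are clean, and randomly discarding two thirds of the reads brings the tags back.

Most likely it's the merge, as cstacks can silently lose deeply covered tags. Accumulated sequencing errors may make them look repetitive, though that's unproven.

Try merging with ustacks instead. Pool every sample's consensus sequences, uniquely named by sample, into one FASTQ with constant high qualities. Run ustacks with -m 1, since each record is a whole locus, starting at -M 2 -N 4. Keep tags found in at least half the samples, compare them all-against-all with blastn, and retain one per group at 98% identity or more, since alleles kept separately hide SNPs. Align all reads with Bowtie 2 and call with GATK. Versions may differ, so check that you recover nearly all the shared cstacks tags plus the missing ones.

If that fails, compare ustacks logs and sstacks matches for one sample at full and one-third depth:

- If full depth gives more blacklisted loci or ambiguous matches, errors may be masquerading as alleles. Try within-sample -m at 6, 10 and 15, keeping it low for shallow samples.
- If blacklisting persists, extra depth may be exposing real repeat copies or homoeologs, especially in polyploid wild rye. Try raising --max-locus-stacks from 3 to 4 or 6.

The simplest fallback is the one you've found. Cap the deep samples near your median read count, provided that leaves roughly 20 to 30x per locus (more for polyploid dosage calls), and rerun from ustacks onward, building the catalog from moderately covered samples representing every population.

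Either way, screen for excess heterozygosity and depth, and judge success by loci shared across 80% of individuals, since errors inflate the ustacks totals.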